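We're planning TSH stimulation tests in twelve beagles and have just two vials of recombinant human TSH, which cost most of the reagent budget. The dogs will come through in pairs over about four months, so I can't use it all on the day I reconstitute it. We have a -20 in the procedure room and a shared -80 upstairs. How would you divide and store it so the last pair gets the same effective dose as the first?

I'd reconstitute one vial for the first three pairs and keep the second as powder in the fridge until pair four. Frozen rhTSH has retained its activity in dogs for 8 to 12 weeks at -20, and this keeps each batch to about two months.

Assuming Thyrogen and 75 micrograms per dog intravenously:

1. Add 1.2 mL of sterile water for injection and swirl gently, giving 0.9 mg/mL.
2. Dilute 1.0 mL of this to 6 mL with sterile water, so that small transfer losses matter less.
3. Aseptically dispense 0.5 mL doses into sterile, low-binding screw-cap tubes. You'll get up to twelve per vial, leaving spares for repeats.
4. Freeze them all, including the first pair's, so every dose has one freeze and thaw. Use the back of the -80, with the spares in the -20 as insurance, provided it isn't frost-free.
5. Thaw just before use, inject, flush with saline and never refreeze. Sample for T4 at baseline and six hours.

If your protocol calls for 150 micrograms, make 1 mL aliquots, but six per vial leaves essentially no spare. A monitored, manual-defrost -20 is also fine for the whole batch if the -80 is unreliable.

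Balance any treatment groups across the two vials, and freeze the sera to assay together so that assay drift doesn't mimic lost potency.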